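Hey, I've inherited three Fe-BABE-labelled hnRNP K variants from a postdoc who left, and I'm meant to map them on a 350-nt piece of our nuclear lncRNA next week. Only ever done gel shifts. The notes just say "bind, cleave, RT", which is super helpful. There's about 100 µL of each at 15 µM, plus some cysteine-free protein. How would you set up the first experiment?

Make the first run a small pilot, after checking by gel shift that the conjugates still bind. You have plenty, so freeze small aliquots. Check the storage buffer too, as glycerol and DTT interfere and should be removed by desalting.

1. Test two or three labelled primers, spaced about 120 nt apart, on untreated RNA.
2. Refold the RNA and bind 1 pmol in 20 µL of 20 mM HEPES pH 7.5, 100 mM KCl and 2 mM magnesium chloride for 20 minutes. Try 100 and 300 nM protein, adjusted to your shift.
3. On ice, add fresh ascorbate to 5 mM and peroxide to 0.05%. After five minutes, quench with thiourea to 20 mM.
4. Phenol extract, precipitate with glycogen, reverse transcribe, and run on an 8% sequencing gel beside dideoxy ladders.

Include RNA alone, cysteine-free protein with both reagents, and each conjugate without reagents. Ideally, mock-label the cysteine-free protein first.

Look for clusters of bands unique to an activated conjugate, with most RNA still full length. If everything is cut, reduce the protein or time. If nothing is, check labelling by intact mass, since old conjugates are the main unknown. A lane with free Fe-EDTA should give an even ladder and tells you whether the chemistry and RT work.

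If cuts stay diffuse, try a later run with about 9% nuclear extract, whose proteins may cover weak sites on the RNA, and titrate the conjugate up to about 1 µM. It may not help hnRNP K, so compare with and without extract, each against its own cysteine-free control.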